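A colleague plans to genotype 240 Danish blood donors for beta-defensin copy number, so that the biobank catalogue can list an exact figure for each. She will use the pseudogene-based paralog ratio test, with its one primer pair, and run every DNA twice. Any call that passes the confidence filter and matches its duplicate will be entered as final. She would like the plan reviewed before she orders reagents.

Entered this way, roughly one figure in ten would be a copy too low. That error is established for this assay in Europeans. A variant under a primer stops one copy from amplifying, and the remaining copies give a clean integer that passes the filter. The duplicate misses the same copy, so agreement offers no protection.

Because the catalogue promises exact counts, she should use multiplex ligation-dependent probe amplification (MLPA), with 10 probes in the cluster and 25 single-copy reference probes. Each batch should hold 30–50 samples and include reference DNAs of 2, 4, 6 and 8 copies. She should then cluster the results at a likelihood threshold of 0.6. This takes more money, time and DNA, but it recovers the hidden copy. Single-marker quantitative PCR is no substitute, since it can read low too.

Any donor listed on the ratio test alone needs an entry such as "4 detected, 5 not excluded", and no call should be raised on suspicion. I recommend ordering the MLPA reagents and keeping plain integers for confirmed counts.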